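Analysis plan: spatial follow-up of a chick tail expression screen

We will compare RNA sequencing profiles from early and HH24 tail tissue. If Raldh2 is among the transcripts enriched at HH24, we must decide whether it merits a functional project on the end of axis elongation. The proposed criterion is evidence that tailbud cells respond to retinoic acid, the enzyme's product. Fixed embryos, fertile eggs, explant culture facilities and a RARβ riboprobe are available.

The conventional follow-up would be to stain for RARβ and drop the candidate if the tailbud were pale. That could discard a sound lead, because RARβ is faint in the HH24/25 chick tailbud while retinoic acid (RA) signalling is active. Strong trunk staining would verify the probe without verifying the gene's sensitivity in the tail. Our decision will therefore rest on Crabp2, an RA target that stains this tissue clearly.

1. We will locate Raldh2 transcripts in HH24 tails by in situ hybridisation. This identifies where RA could be made, while a target gene is needed to show a response.

2. We will prepare a Crabp2 probe and stain embryos spanning HH19-26. The mesoderm progenitors will be the main region of interest, and we expect activity there.

3. To document RA dependence in our own material, we will dissect matched tailbud explants at HH19-22. Half will receive LG100815 and LG101208, combined at 5 µM in the medium to block RAR and RXR receptors, and half will receive vehicle. The initial exposure will be 24 hours.

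4. Both groups will be fixed, hybridised for Crabp2 and developed in parallel. We expect weaker staining in most treated explants. Complete loss is not required, nor is a change in every specimen.

5. We will record the position and qualitative strength of staining, without deriving RA concentrations from it.

6. Expression in the neural part of the chordoneural hinge, expected by HH24, and in a few distal notochord cells, expected by HH26, will be listed separately. RA dependence is not established for either site individually, so they will not drive the decision.

7. RARβ will be interpreted in trunk neural tube only. Pale tailbud staining will not count against the candidate.

Raldh2 will advance to functional work if it is expressed in the tailbud and Crabp2 staining there falls under blockade.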